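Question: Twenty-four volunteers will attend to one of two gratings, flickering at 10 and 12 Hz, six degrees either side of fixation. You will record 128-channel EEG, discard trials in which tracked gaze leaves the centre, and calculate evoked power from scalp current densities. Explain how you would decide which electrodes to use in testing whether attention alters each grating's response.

Model answer: Glances towards the attended grating are the familiar concern, but those trials are already excluded.

The harder issue is that a signal and its modulation each have a spatial distribution. The two match when everything grows in proportion, but can separate when the signal changes shape. Taking the electrodes with most flicker power could therefore sample little of the modulation and support a false conclusion that attention does nothing. Pooling conditions before selecting would still locate only the response.

Lateralized flicker responses usually peak contralaterally, yet the attention effect can be ipsilateral, possibly because the response broadens. As contralateral effects occur too, I would run a cluster-based permutation test across the scalp.

For each grating, I would subtract unattended from attended maps within participants, threshold paired t-values at p < .05, and sum neighbouring values of like sign. I would compare these sums with the largest absolute sums from at least 1,000 random sign flips of participants' whole maps, using the 97.5th percentile to allow for two tags.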